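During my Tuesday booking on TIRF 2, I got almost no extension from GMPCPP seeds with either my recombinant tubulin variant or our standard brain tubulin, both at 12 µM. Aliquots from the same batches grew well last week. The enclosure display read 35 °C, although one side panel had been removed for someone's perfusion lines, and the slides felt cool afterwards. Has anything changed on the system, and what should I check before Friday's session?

My best bet is that your sample was too cold because of the missing panel. The display reports the temperature at its sensor, so it can read 35 °C while the stage and objective are several degrees cooler, and an oil objective largely sets the temperature of the field you are imaging. At 12 µM, a drop into the low or mid twenties can leave very little extension. That fits the cool slides and both proteins failing together. I can't confirm whether anything else has changed on TIRF 2, so check the instrument log and ask the perfusion user whether they moved the sensor or switched off an objective heater.

Before Friday, have the panel refitted, or cover the gap with plastic sheet and foam around the lines. Preheat for at least an hour, preferably two, with the objective in place. Then put a fine thermocouple in a buffer-filled dummy chamber, oiled to the objective, and check that it holds within about a degree of 35 °C. On the day, prewarm your slides and allow a few minutes after adding the cold mix.

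Start with brain tubulin alone to save your variant. If it fails, put a second sealed chamber containing the same mix in a 35 to 37 °C incubator for 15 minutes and image it immediately. Extensions that formed in the incubator and then shrink on the microscope point to stage temperature. If both chambers stay bare, suspect a shared reagent, most likely old or omitted GTP, followed by the buffer. Use a new GTP aliquot at 1 mM, fresh BRB80 at pH 6.8 to 6.9 and fresh oxygen scavenger, adding glucose oxidase just before sealing because it acidifies the mix in air.

If the chamber won't hold temperature, add an objective heater or move the booking to another system. Raising the tubulin concentration might restore growth, but the rates wouldn't be comparable with last week's.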